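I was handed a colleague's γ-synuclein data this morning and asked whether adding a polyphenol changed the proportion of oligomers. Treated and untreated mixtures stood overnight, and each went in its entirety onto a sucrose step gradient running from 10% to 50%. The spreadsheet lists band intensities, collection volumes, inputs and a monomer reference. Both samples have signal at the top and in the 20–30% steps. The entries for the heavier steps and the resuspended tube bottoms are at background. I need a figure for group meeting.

Most people would start by adding up the signal in each zone, so I should ask whether anything prevents that here. It goes wrong when protein reaches 40–50% sucrose, where dense oligomers can pass for fibrils. In that event I would want a 30-minute spin at 100,000g in buffer alone to measure fibrils, followed by a gradient of the supernatant.

But my heavy steps and tube bottoms are empty, and nothing was removed before loading. I have no deep signal to misassign, so adding up the zones will do.

I will weight each intensity by its collection volume and compare the sum with the input to check for losses. The reference tells me which fractions count as monomer. Everything below those, divided by the recovered total, gives me the oligomer share, and I will plot that for both mixtures with fibrils marked as undetected. My caption should mention that tiny or fragile oligomers may run as monomer. I can make the figure today from the spreadsheet as it stands.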